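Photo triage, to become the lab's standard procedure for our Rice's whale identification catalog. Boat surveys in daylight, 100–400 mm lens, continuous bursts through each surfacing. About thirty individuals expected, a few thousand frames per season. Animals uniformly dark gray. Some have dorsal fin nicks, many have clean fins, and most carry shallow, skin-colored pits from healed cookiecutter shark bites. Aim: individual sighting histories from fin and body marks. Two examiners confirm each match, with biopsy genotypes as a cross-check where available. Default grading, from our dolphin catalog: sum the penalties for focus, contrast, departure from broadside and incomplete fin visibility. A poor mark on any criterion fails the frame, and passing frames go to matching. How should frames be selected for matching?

Your dolphin grading assumes that identity is carried by the fin, which will hold for your nicked whales. For the many with clean fins, it will rest mostly on the pits, so what matters is whether passing frames show them.

Size should be manageable. At 100 m with a 400 mm lens and typical pixels, a 5 cm pit spans about forty pixels, or ten at 100 mm, provided focus is good. But a skin-colored pit is visible only through shading or reflection. One a few millimetres deep has gentle slopes and may vanish under flat, frontal light, then stand out when light grazes the flank or the wet sheen crosses it. As the whale arches and rolls, that may happen in only a few frames, possibly oblique, harshly lit, or taken before the fin has emerged. Your rule would reject those while passing a clean broadside that shows nothing distinctive.

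The likely result is missed resightings or duplicate identities, concentrated among clean-finned whales. Two examiners cannot recover marks from frames they never see, and genotypes would expose errors only among biopsied animals.

Nor does the workload require severe triage. Three thousand frames at ten seconds each take about eight hours, and there are only about thirty animals to compare. Admitting less standard views could invite false matches, but neighboring frames help distinguish a pit fixed on the body from passing glint, and you already require two examiners to agree.

I would therefore replace the automatic fail rule with selection by visible marks. Review each burst in sequence, and forward the best fin view plus whichever sharp frames best show the pits on each photographed flank, regardless of angle, overall contrast or fin visibility. Where the lighting reveals no relief, record the flank as unassessed rather than unmarked.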